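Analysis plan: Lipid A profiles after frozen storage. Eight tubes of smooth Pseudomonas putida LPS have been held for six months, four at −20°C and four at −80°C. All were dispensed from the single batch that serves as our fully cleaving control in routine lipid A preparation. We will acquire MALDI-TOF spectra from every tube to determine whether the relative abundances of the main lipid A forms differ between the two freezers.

The customary approach is to hydrolyze all samples under one mild condition, and its weakness is that an unfamiliar strain can resist cleavage while still giving a clean spectrum. That concern arises when new strains enter a comparison, possibly because their cores differ, and it calls for a gel check and stronger treatment where needed. Here every tube comes from one batch already known to cleave. There is no strain difference, so we will use standard conditions without a time course or second hydrolysis method.

1. We will code the tubes and take an equal mass of LPS from each, keeping the remainder frozen.
2. Each portion will be heated in 1% acetic acid with 1% SDS at 100°C for one hour. Tubes from both freezers will be interspersed in one block so that heating differences cannot track storage group.
3. We will dry the hydrolysates, wash out the SDS with acidified ethanol, and recover the lipid A by our routine extraction, using identical volumes throughout.
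4. Each extract will be spotted in triplicate with the same matrix and measured in negative-ion mode during one calibrated session.
5. For each spectrum, we will divide each assigned peak's intensity by the summed intensity of all assigned lipid A peaks. Spots will be averaged to give one value per form per tube.
6. We will inspect peaks corresponding to loss of phosphate (80 Da), aminoarabinose where present (131 Da), or acyl chains. Hydrolysis itself can produce these, so their presence alone will not be attributed to storage.
7. We will report the difference between freezer means for each main form with its confidence interval, treating the tube as the replicate and stating the hydrolysis conditions.

Stronger acid or longer heating would offer no benefit for this batch and could create the same degradation that we intend to measure.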